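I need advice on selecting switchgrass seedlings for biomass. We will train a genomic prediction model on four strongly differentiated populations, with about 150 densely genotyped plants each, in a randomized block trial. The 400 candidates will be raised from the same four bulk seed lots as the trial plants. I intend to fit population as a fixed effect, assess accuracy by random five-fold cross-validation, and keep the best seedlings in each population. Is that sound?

Yes. Fixed population effects are a concern when genomic BLUP must rank plants within a strongly differentiated population that is missing from training. In switchgrass they can reduce accuracy there, and random folds hide the loss. Results differ among labs, so anyone in that position should check by withholding whole populations.

Your candidates, however, come from the same seed lots as your trial plants. Every candidate's population will be well represented in training, so random folds reproduce the job that you want done. Under those conditions, models with and without the population factor nearly tie.

1. Filter markers for call rate and allele frequency, applying the same rules to trial plants and seedlings, and impute missing calls.

2. Adjust biomass for block effects, so that favourable ground is not mistaken for genetic merit.

3. Build one genomic relationship matrix containing the trial plants and all 400 candidates.

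4. Model adjusted biomass as an intercept plus a fixed population effect, a random genetic value with covariance proportional to that matrix, and a residual.

5. Assign trial plants at random to five folds, spreading each population evenly among them. Mask the biomass of one fold, predict it from the other four, and rotate through all five. Repeat with several fresh assignments.

6. Correlate predictions with adjusted biomass separately for each population, and report uncertainty intervals. You will select within populations, and a pooled correlation would also give credit for predicting the differences among their means.

7. Refit using every trial plant, and obtain predicted genetic values for the seedlings.

Go ahead with the model and validation that you proposed, and keep the highest-ranked seedlings from each seed lot.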